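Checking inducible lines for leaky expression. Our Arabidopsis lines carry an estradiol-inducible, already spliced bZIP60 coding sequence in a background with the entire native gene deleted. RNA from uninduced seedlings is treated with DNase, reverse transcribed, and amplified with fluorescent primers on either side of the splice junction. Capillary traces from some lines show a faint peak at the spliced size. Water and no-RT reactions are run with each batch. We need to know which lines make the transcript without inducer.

A faint spliced-size peak can come from two sources: real spliced molecules, or a PCR artifact of unspliced bZIP60 template, probably caused by its double hairpin. Where unspliced template is present, a genomic DNA background must be subtracted. These lines have no native gene and their transgene is already spliced, so nothing can supply that template. Read the peak with the ordinary controls.

1. Confirm that the water reaction is blank, because plasmid or product carryover would give the same peak.
2. Confirm that each no-RT reaction is blank, because residual transgene DNA also gives that size. Repeat the DNase treatment if necessary.
3. Check an estradiol-induced sample and a reference transcript, so that a failed reaction is not mistaken for a tightly regulated line.
4. Score a line as leaky when the peak recurs in independent RNA preparations with clean controls. Do not subtract a genomic DNA signal, since here it would represent real transgene copies.
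5. Record the result as transgene expression. Making this transcript does not require IRE1, so it says nothing about IRE1 activity.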